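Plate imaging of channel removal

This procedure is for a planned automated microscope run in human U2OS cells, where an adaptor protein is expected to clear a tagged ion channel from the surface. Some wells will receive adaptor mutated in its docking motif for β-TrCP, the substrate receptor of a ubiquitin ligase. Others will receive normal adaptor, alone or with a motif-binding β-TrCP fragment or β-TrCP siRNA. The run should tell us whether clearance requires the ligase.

Mutation and fragment obstruct the same docking site, so those wells establish only a motif requirement. Nor can siRNA exclude the ligase. HIV-1 Vpu's antagonism of tetherin survives β-TrCP siRNA in 293T cells, yet drops to roughly motif-mutant level in 293FT double knockouts. Labs' results vary, so test the U2OS cells directly.

1. Silence β-TrCP1 and β-TrCP2 singly and jointly, because one can cover for the other. Verify depletion.
2. Divide each signal by that of identically treated wells without adaptor, because baselines can move.
3. If normal adaptor still beats the mutant, knock out both genes, since siRNA leaves some protein.
4. Restore β-TrCP to tie any loss to its absence. A reversible fall to mutant level shows dependence.

A new user may ask, "Can I trust the knockout, and what if clearance carries on anyway?" The approach works for Vpu in 293FT cells, which makes it the first thing to try here, though no guarantee. If verified knockouts retain an advantage for normal adaptor over mutant, report support for a ligase-independent role of the motif and pursue that.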